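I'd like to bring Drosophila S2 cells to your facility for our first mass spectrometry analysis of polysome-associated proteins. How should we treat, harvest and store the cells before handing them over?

Please bring snap-frozen, unfixed pellets, and confirm amounts and who runs the gradients with us before growing up.

1. Prepare four independent cultures per condition, roughly 100 million cells each, at 2 to 4 million/ml, because crowding reduces polysomes.
2. Add 100 µg/ml cycloheximide for five minutes at growth temperature. Longer treatment can change the associated proteins.
3. Pellet at 500 g for five minutes at 4 °C, then wash twice quickly in ice-cold PBS with cycloheximide to remove serum. Avoid EDTA, which dissociates ribosomes.
4. Remove all liquid, freeze in liquid nitrogen, store at −80 °C and transport on dry ice.

Include a spare pellet for a trial gradient, and matched pellets for an EDTA control to identify proteins that merely co-sediment.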